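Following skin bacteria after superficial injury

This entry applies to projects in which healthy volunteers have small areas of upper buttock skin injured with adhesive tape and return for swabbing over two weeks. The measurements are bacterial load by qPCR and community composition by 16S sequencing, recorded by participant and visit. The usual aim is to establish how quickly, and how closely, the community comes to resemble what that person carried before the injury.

Our default is 10 strips for the deep baseline and 15 for the wound. Do not use the fresh wound as a baseline. Bacteria live mainly in the outer layers, and their DNA becomes undetectable by about 15 strips. Sequencing that surface tends to yield contaminants or nothing, which makes recovery look falsely poor.

1. **Calibrate the depth.** Compare 16S load after 0, 5, 10 and 15 strips with blanks, and select the deepest level consistently above them. Our defaults rest on little evidence and other labs' findings are mixed, so repeat this for any new tape, pressure, site or skin condition.
2. **Prepare three baseline patches on one buttock.** Make each about 2 cm² and strip them 0, 5 and 10 times, or as calibrated. Both surface and deep references matter because wounds tend to resemble the surface on day 1 and deeper layers by day 14.
3. **Swab each patch once, immediately.** Give about 50 firm strokes with a moistened swab. Reusing a patch risks removing bacteria or carrying them between layers.
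4. **Make four wounds on the opposite buttock.** Strip each 15 times without prior swabbing. Continuing until the skin glistens adds injury with no evident change in recolonization, though this is not firmly established.
5. **Sample an unused wound on days 1, 3, 7 and 14.** This leaves regrowth undisturbed until it is measured. Add intact control patches to estimate ordinary drift.
6. **Carry air-exposed swabs through processing.** Even good baselines contain little DNA, so each must be shown to exceed the blanks. Check any pre-amplification for compositional bias.
7. **Report two weighted UniFrac trajectories.** Compare follow-ups with the participant's own surface and deep baselines, because individuals differ more than depths do.

When writing up, treat the idea that the deep community is the true resident microbiome as a hypothesis.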